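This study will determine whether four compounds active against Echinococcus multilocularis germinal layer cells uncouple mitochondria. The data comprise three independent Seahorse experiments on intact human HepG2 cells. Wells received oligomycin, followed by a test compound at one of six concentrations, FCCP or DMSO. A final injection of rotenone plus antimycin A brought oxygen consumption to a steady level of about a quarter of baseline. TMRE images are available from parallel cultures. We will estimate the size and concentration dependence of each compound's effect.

The analysis will use the standard correction for non-mitochondrial oxygen consumption. That correction fails when rotenone plus antimycin A leave the oxygen consumption rate (OCR) unchanged, as has been reported for intact germinal layer cells, because it then removes almost the entire basal signal. The present measurements come from HepG2 cells, and the inhibitors produced a clear, low plateau, so the correction is appropriate.

For each well, we will subtract the final plateau from all earlier readings. Basal mitochondrial respiration will be the corrected rate just before oligomycin. Stimulated respiration will be the highest corrected rate after the test injection, expressed as a percentage of corrected basal respiration.

Compounds will be compared with DMSO and FCCP on their own plate. Replicate wells will be averaged, and the independent experiment will be the unit of analysis. We will report each peak response together with the concentration that produced it.

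A compound will be classed as a likely uncoupler in HepG2 cells if it raises OCR after oligomycin and lowers TMRE fluorescence relative to DMSO.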